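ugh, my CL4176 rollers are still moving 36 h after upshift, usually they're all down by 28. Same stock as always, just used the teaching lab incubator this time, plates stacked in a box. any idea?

Most likely your worms ran cool. CL4176 induction is very sensitive to temperature, so a degree or so can cost hours, and both of your changes point that way.

1. The incubator may be below 25°C, or losing heat whenever a class opens it. Leave a trusted thermometer in water where the plates sat, or better, run a logger overnight.
2. Stacked plates in a box can take hours to warm up. If the outer plates are further along than the middle ones, that contributed. If all are equally late, suspect the incubator.
3. The worms may have been at a different stage, especially if they also grew somewhere new before the shift. Shifting after L3 gives slower, less complete paralysis.

For now, spread the plates out at a verified 25°C and keep scoring. They may well still go down, but I wouldn't pool this run with your others or trust a treatment effect from it.

For the repeat, use your usual incubator if you can, and shift at L3 with the plates unboxed in a single layer. If you're stuck with the teaching one, set it by your own thermometer and use a shelf away from the door. If they're still late with temperature and stage confirmed, thaw a fresh stock and keep it at 16°C.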